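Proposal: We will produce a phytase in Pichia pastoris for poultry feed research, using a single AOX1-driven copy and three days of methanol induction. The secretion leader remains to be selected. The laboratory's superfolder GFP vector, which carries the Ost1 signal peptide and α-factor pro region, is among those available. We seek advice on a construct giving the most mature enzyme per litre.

Review: The convenient option here was developed around a different product. An optimisation relieves the particular bottleneck of the thing being optimised, so its advantage may vanish or reverse when that thing changes.

Superfolder GFP struggles to enter the endoplasmic reticulum after translation. The pro region mainly rescues that step, and is unnecessary behind cotranslational Ost1. Their hybrid speeds onward export and serves GFP well in Pichia, although in wild-type Saccharomyces cerevisiae it can trail Ost1 alone and lose more through Vps10. A phytase may have no entry problem at all. Indeed, the complete α-factor leader can be substantially better for a phytase, so adopting the GFP vector untested might forfeit half the yield or more.

Results across laboratories are too mixed to name a winner for this enzyme. Please budget for three constructs: Ost1 alone, the hybrid and the complete α-factor leader. Induce single-copy integrants side by side under production conditions, and immunoblot medium and cells. Check cleavage by mass spectrometry before choosing, because the most abundant product may still carry part of its leader.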